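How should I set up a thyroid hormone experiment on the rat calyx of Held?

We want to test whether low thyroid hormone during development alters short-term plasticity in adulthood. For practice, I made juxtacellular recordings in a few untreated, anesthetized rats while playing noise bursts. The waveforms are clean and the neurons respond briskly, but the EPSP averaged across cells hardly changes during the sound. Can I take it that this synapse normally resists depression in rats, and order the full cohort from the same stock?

Before ordering, find out how fast those cells fire in silence. Your baseline consists of spontaneous events, and each one uses vesicles. A busy synapse may be substantially depressed before the noise begins, so a flat response does not establish resistance.

In a simple model, the fraction of baseline strength remaining is about (1 + fτS)/(1 + fτE). S and E are the spontaneous and evoked rates, f is depletion per spike, and τ is the recovery time constant. The closer S gets to E, the less change you see.

This is why young C57BL/6J adults are the better choice for mouse work. Their hybrids with 129S2 idle about twice as fast and show little further depression. That evidence is limited, the mechanism is inferred, and the numbers may not transfer to rats, so run a pilot.

1. Use the age and anesthetic planned for the main experiment, and include a second strain if possible. Check auditory brainstem responses, especially since early thyroid deficiency can impair hearing.
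2. Obtain a spontaneous rate for each neuron, including those already recorded.
3. Start with 400 ms broadband bursts at 80 dB SPL and verify sustained firing. To follow recovery, add a second burst 40–1280 ms later, repeating every 4 s.
4. Take the EPSP's maximum slope, because its peak runs into the spike. Express the last 50 ms of the burst relative to the pre-sound level.
5. Graph that value against spontaneous rate, using 20 Hz as a provisional boundary. If slow cells depress while fast ones stay flat, your average was hiding the effect.
6. Choose the strain with enough quiet, clearly depressing cells, and base animal numbers on their frequency.

In the main experiment, compare treatments within the slow and fast groups. Also compare spontaneous and evoked rates, because a treatment that shifts firing can appear to change plasticity.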